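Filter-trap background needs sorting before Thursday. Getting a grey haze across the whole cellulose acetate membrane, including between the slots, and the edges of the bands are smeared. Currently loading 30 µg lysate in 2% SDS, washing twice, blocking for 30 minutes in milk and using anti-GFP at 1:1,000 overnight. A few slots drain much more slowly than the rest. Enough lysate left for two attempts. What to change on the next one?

I'd dilute the antibody and strengthen the blocking and washing first, because haze between the slots, where there's no lysate, points to detection. The slow slots and smeared edges are probably a second problem, with viscous DNA or too much material clogging the membrane and sample creeping sideways. Fix both on the next run.

Before spending any lysate, test three scraps of blank membrane: one with your current conditions, one with the new conditions below, and one with the new conditions but no primary. Block for an hour in fresh, fully dissolved 5% milk in TBS with 0.1% Tween, use anti-GFP at 1:5,000 and secondary at about 1:10,000, and wash four times for 10 minutes after each antibody. An hour or two of primary at room temperature makes this a same-day test. If the no-primary scrap is grey, dilute or replace the secondary, then try BSA as the block.

For the samples, sonicate briefly until they pipette like water. Benzonase also works, but only before you add 2% SDS. Heat at 95°C for three to five minutes with 50 mM DTT, then keep them at room temperature so the SDS doesn't precipitate. Avoid a hard spin, which would pellet your aggregates. Load about 10 µg and 3 µg, each in 200 µl, using just your strongest positive and a negative control to conserve lysate.

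Pre-wet the membrane and two backing papers in 0.1% SDS buffer, tighten the manifold evenly, and check that buffer alone drains uniformly. If it doesn't, reseat the membrane and look for bubbles or blocked channels. Fill unused slots with buffer, use gentle vacuum, and wash each slot three times with 200 µl of 0.1% SDS. Keep the membrane wet during probing, and drain excess ECL if you use it.

If the pilot is clean, run the full set. If it's clean but faint, try the primary at 1:2,000 before loading more, and if slots still drag, sonicate again and halve the load.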